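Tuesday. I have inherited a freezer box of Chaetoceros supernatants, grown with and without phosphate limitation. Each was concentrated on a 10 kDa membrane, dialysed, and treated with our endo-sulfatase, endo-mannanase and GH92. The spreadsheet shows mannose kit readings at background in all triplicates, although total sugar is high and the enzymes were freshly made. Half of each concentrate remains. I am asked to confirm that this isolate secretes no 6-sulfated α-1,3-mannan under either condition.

Flat readings like these can arise in three ways: the mannan is absent, the enzymes are blocked, or the kit misses their product. The membrane kept all the large polymers together, and such exudate can silence perfectly good enzymes. Triplicates would simply fail alike. For now I will write "inconclusive."

My first job is anion exchange on the leftovers. I will begin with a 1.35 M NaCl wash and a 2.5 M elution, saving each fraction and checking by acid hydrolysis where this isolate's mannose emerges. After desalting, I will repeat the digestion beside a boiled-enzyme control.

The kit needs attention too. My three enzymes leave mostly mannose-6-sulfate, so I must add the exo-acting sulfatase that frees mannose, or switch to PAHBAH.

Fucans might be the inhibitors, but that is unproven and the evidence for blocking is limited. I will therefore spike equal amounts of pure mannan into cleaned sample and buffer. A weaker gain in the sample means more purification. Matching gains, with nothing in the unspiked digest, justify "not detected."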